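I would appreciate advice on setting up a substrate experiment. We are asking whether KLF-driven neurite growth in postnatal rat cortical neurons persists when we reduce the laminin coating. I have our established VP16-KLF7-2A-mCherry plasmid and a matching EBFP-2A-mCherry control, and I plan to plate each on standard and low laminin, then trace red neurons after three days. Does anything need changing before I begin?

Your insert is VP16-KLF7, which is known to promote growth from the position ahead of 2A-mCherry. It is KLF6 that can lose most of its effect there and calls for an untagged gene with a separate reporter. You are using a working construct unchanged, so keep both plasmids.

Transfect equal amounts of DNA and divide each cell suspension between the two coatings. Trace at least 200 red neurons per condition, using three or more litters. Then analyze culture means, blocking by litter, and estimate the plasmid-by-coating interaction to see whether the benefit depends on laminin.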